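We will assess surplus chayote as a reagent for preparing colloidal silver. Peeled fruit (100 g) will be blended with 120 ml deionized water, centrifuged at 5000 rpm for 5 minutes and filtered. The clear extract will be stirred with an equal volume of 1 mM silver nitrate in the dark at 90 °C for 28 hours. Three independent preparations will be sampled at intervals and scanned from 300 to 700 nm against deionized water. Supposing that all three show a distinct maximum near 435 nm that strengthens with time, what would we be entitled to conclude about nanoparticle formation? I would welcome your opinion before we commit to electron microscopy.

I start with what the reaction mixture contains that the water blank doesn't, since none of that will cancel. Silver nitrate is easy to dismiss: nitrate absorbs weakly near 300 nm, and dissolved silver ions have no visible band. The extract deserves more thought, because its sugars and amino acids could brown over 28 hours at 90 °C, and that absorbance would grow with time, so subtracting the starting spectrum wouldn't remove it.

Could browning produce the result, though? Its products absorb strongly in the ultraviolet and tail off smoothly through the visible. They would raise the reading at 435 nm, but a distinct maximum requires absorbance to fall on the short-wavelength side too. Carotenoids absorb in that region, but peeled chayote has little, and heating should destroy them rather than strengthen their band. I therefore expect the extract to add a sloping background, which might shift the apparent peak slightly but is very unlikely to create it.

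I also wonder about chloride from the fruit precipitating some silver. That is plausible, but silver chloride gives ultraviolet absorption and broad scattering, so it wouldn't explain this maximum either. It could simply be present alongside the metal. Meanwhile, a growing band near 435 nm is just what I expect from the surface plasmon resonance of small silver particles.

So I think you would be entitled to conclude that the preparation reproducibly forms colloidal metallic silver nanoparticles, and electron microscopy is justified. The spectra alone won't establish size distribution, shape, yield or purity. I would heat a silver-free portion of extract, diluted equally with water, alongside the reactions so that you can subtract the browning before comparing peak heights, and request electron diffraction during microscopy to distinguish silver from any silver chloride.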